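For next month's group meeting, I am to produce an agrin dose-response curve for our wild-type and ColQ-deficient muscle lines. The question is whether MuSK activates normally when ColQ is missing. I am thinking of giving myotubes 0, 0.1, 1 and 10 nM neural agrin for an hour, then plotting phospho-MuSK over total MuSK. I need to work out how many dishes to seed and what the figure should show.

Eight dishes per repeat would give me the curves, but what is in my denominator? It includes MuSK inside the cells, where agrin can't get at it. Myotubes cultured without ColQ have the usual total and only about 60% of the usual surface amount. At 10 nM their phospho/total looks normal, while phosphorylation worked out per surface receptor is substantially higher. My plot alone would miss that.

So I need one more dish per line, kept away from agrin because activation can trigger internalization. I'll biotinylate those cells intact with a reagent that stays outside, lyse, and capture on streptavidin. I'll blot MuSK and LRP4 against transferrin receptor and check total MuSK in the input. With totals equal and values scaled to wild type, I'll divide phospho/total at each agrin dose by surface MuSK.

Fewer receptors, each activated more strongly, is the likely explanation, though the roughly doubled surface LRP4 in the deficient line could be setting phosphorylation instead. Either way, I'm seeding ten dishes per repeat and showing the original curves, the surface levels and the corrected index.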